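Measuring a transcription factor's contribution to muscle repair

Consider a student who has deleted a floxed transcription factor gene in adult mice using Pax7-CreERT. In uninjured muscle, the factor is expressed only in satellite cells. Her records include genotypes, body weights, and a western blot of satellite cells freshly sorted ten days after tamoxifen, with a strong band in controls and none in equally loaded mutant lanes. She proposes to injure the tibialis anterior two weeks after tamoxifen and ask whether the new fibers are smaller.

The timing of an inducible knockout experiment depends on when the protein disappears. Some proteins outlast their genes in cells that seldom divide. Preliminary evidence suggests that CaMKII, for example, can remain in quiescent satellite cells for at least three months. Such a target calls for a preparatory injury, full regeneration, and confirmation of protein loss before a second injury provides the measurement.

Here the factor is already undetectable on day ten. The cells were freshly sorted, so they had no opportunity to dilute it by dividing in culture. The student should proceed with her single injury.

1. Assign mutants and controls matched for age and sex, including Cre-only animals. Choose group sizes from the smallest difference of interest and the expected variation between mice.
2. Give every group the tamoxifen regimen used for the blot, and wait the planned two weeks.
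3. Inject cardiotoxin into one tibialis anterior, keeping the volume and technique constant. Retain the opposite muscle as an uninjured reference.
4. Harvest both muscles after 14 days and cut transverse sections at the same level of the muscle belly.
5. Stain for laminin and nuclei. With genotypes concealed, measure the cross-sectional area of centrally nucleated fibers across each entire injured section.
6. Calculate one mean per mouse, and report the difference between groups with its confidence interval. Fibers from the same animal are not independent replicates.

An extra injury would add about two months and another procedure without improving the knockout. It would also complicate interpretation, because the measured repair would start in tissue that might carry defects from the previous one. With one injury, smaller fibers support a role for the factor in the regeneration of previously undamaged muscle.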